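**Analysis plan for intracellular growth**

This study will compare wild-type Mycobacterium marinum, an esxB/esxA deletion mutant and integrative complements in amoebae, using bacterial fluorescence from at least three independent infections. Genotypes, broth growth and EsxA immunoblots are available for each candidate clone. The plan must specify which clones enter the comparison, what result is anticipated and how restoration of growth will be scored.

Complements with undetectable EsxA can grow roughly like wild type, apparently because growth requires less protein than a blot detects. Band intensity will therefore determine neither eligibility nor predicted growth. We will preselect two or three genetically correct clones with normal broth growth, report all of them, and anticipate nearly full rescue. Rescue will equal (complement − mutant)/(wild type − mutant), using 72-hour fold changes, with uncertainty estimated between experiments. Because supporting evidence is sparse, each clone will be accepted only if its score reproducibly exceeds zero and approaches one.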